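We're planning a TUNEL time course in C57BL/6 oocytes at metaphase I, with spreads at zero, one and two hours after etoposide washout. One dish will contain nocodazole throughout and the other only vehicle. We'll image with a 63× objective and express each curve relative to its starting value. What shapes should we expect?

Dividing by the starting value assumes that your target stays equally easy to detect throughout. If it becomes screened off along the way, the curve descends without anything being removed. Antibody staining has this trap: an abundant HIV envelope protein can look scarce because one sugar chain guards the site being probed.

Your equivalent of that sugar is probably altered chromatin, keeping the enzyme from DNA ends. It would steepen the nocodazole curve and suggest that spindles slow repair.

Expect both curves to start high, and the nocodazole one quite possibly to finish lower despite substantial remaining damage. I can't predict the one-hour point. Damaged bivalents lose their organisation as they recover without microtubules, so neither a strong time-zero signal nor normal chromosomes in drug alone validates the endpoint.

Score bivalent shape at every time, add undamaged baselines, and take matched oocytes for alkaline comets. Include neutral comets for claims about double-strand breaks. Compare (recovered − undamaged)/(freshly damaged − undamaged) between assays, and treat a decline seen only by TUNEL as probable under-detection.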